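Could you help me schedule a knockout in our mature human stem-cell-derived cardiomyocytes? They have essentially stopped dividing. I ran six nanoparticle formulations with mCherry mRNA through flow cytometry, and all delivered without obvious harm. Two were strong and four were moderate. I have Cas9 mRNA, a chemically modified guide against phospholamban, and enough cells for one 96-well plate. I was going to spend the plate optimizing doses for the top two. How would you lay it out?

I would spread that plate across all six. Your best editor could be among the moderate four, because success with one short transcript need not carry over to a long Cas9 message plus a small guide. Even a severalfold fluorescence advantage can be overturned, and optimizing two formulations would never reveal that.

Package Cas9 mRNA and your guide at equal masses in each formulation. Use 125 ng total RNA per 20,000 cells in 100 µL as a starting dose, plus a lower dose in case editing plateaus. Triplicates take 36 wells, leaving room for untreated controls and viability measurements.

Harvest everything together at about two weeks. That timing is borrowed from neurons, where indels build slowly. Sequence the locus and compare formulations by the ratio of their mean indel fractions at each dose.

Remake the leader and confirm it in another differentiation before scaling up. Settle differences within batch variation by cell health and cost. How often rankings flip in cardiomyocytes is uncertain, but this plate will show whether yours do.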